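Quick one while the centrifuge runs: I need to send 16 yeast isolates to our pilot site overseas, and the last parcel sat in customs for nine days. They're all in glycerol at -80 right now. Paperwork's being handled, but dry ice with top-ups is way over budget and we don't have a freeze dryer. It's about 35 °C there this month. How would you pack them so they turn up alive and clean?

I'd send them at ambient temperature as dried spots on sterile filter paper, with small agar slants as backup. Dried Saccharomyces and many other yeasts usually survive a few weeks, and there's nothing to leak or build up gas.

- Streak from the frozen stocks onto YPD, grow for two or three days at 28 to 30 °C and check purity. Grow a heavy patch from several colonies for another three days, since stationary cells tolerate heat and drying best.
- Suspend a big loopful in about 200 µL of sterile 10% skim milk or trehalose. Spot 20 µL onto each of three or four autoclaved paper squares per isolate.
- Dry completely in the cabinet, usually for two to three hours, using a separate dish for each isolate. Wrap each square in sterile foil, then bag each isolate separately with silica gel, because damp heat is the main killer.
- For the backups, grow YPD slants in screw-cap tubes for two days with the caps loose, then tighten, seal and bag them with absorbent material. These are the better bet for any species that dries poorly.
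- Pack everything in a rigid, leakproof container inside a foam box, with room-temperature gel packs to blunt heat spikes. Ship on a Monday, and make sure the paperwork describes both formats.

Email the revival instructions ahead. They should refrigerate the parcel on arrival, lay one square on YPD, wet it with a drop of broth, streak from it and allow up to five days. If nothing grows, a second square goes into 5 mL of YPD broth. Have them check purity and freeze stocks straight away. A square carrying only the milk or trehalose makes a handy contamination control.

Keep a duplicate set at 35 to 37 °C and plate it after one and two weeks, so you'll know early which isolates might need resending.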